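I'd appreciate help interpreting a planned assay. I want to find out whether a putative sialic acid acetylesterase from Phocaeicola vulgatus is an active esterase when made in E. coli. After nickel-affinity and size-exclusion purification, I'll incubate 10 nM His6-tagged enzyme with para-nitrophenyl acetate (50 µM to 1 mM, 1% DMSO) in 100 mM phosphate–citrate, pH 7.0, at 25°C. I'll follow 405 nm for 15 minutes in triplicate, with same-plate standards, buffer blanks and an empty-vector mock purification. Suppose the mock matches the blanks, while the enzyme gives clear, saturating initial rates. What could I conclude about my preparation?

The blanks account for spontaneous hydrolysis, and the matching mock makes a co-purifying E. coli esterase unlikely. Saturating rates at only 10 nM protein indicate catalytic turnover, and your same-plate standards correct for the partial ionisation of para-nitrophenol at pH 7.0.

Para-nitrophenyl acetate is easily cleaved and contains no sialic acid, which would matter if you were claiming specificity for acetylated sialic acids. You are asking only whether the recombinant protein is an active esterase, and this substrate suits that question.

You can conclude that your preparation is an active esterase, and fit the blank-subtracted initial rates to report an apparent Km and kcat for para-nitrophenyl acetate under these conditions.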